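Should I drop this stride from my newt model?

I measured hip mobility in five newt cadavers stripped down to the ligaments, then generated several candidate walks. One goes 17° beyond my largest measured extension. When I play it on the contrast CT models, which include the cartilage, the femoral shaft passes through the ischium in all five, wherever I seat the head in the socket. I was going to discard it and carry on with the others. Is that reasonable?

Yes, discard it. There would be reason to hesitate if your only evidence were the 17°. A few ligament-only cadavers do not set an upper bound on living motion, because individuals differ and cautious handling can stop a joint early. Real walking can exceed such measurements by roughly 20°.

However, your stride puts the femur through the ischium in every specimen, however the joint is seated. That obstacle has nothing to do with how hard you pushed the cadavers. Record bone interpenetration as the reason for rejection, and continue with the remaining walks.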